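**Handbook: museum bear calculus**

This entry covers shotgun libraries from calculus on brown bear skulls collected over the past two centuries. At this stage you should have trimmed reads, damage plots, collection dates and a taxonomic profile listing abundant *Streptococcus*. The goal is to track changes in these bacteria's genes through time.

1. Assemble and bin each sample de novo, because mapping hides unlisted species. In human calculus, *Candidatus* Tannerella abscondita passes for *T. forsythia* lacking virulence genes.
2. Keep bins at least 50% complete with contamination under 10%, since poor bins cluster unreliably.
3. Cluster with genus-wide isolate and metagenomic genomes at 95% average nucleotide identity, confirming clades, to establish species. The risk in bears is unknown, so always check.
4. Choose references last and compare SNPs and genes within species, so that species turnover is not read as evolution.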